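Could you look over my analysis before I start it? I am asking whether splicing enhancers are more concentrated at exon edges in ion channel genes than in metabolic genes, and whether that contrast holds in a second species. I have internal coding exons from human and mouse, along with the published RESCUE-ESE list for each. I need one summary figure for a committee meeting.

Most people would begin by scanning each species with its own list, and that is the right start here. It becomes misleading when a list is compositionally unlike verified enhancers and favours amino acids that exon boundaries avoid, as the mostly C-rich zebrafish list does. Your species are human and mouse. Both lists already agree with boundary amino acid trends, so there is no reason to replace either.

Choose one flank width and one core definition for all exons, and exclude exons too short to keep those regions apart. Scan human exons with the human hexamers and mouse exons with the mouse hexamers. In each region, divide the matches by the number of hexamer windows, which is the length minus five.

Calculate the ratio of each flank to the core for both gene classes, and get confidence intervals by resampling genes. For the figure, put the two classes side by side, with one panel per species. Describe the values as predicted enhancer enrichment, since a match does not establish activity at that site.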